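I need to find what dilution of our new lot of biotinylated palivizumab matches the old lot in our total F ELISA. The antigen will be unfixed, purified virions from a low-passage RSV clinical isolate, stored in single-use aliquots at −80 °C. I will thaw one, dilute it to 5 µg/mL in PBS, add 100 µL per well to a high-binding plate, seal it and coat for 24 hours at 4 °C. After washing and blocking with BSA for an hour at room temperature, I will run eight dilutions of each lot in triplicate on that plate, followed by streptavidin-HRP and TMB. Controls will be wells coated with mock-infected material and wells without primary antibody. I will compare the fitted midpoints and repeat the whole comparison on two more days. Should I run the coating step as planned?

A day in PBS on plastic gives unfixed RSV time to change. Its F protein is metastable, and thawing, dilution and adsorption could all push some of it from the prefusion to the postfusion form. I cannot count on the cold to prevent that. Would the shift alter what my antibody sees? Palivizumab binds antigenic site II, which is present in both forms, so converted F still counts. Any loss of infectivity is equally unimportant, because I only need the epitope to survive.

The amount of accessible F could still vary with the aliquot or the day's coating. However, both lots will sit on one plate, coated from one dilution, so they will meet the same antigen. Daily differences should largely cancel in the ratio of their midpoints, and three independent runs will show me how much variation remains. The seal and the low temperature make evaporation small, while purification and cold limit proteolysis.

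A clinical isolate could carry a site II substitution that weakens binding, but these are uncommon, and one would show itself as poor signal with the old lot too. Purified virions also carry some host material. My mock-coated wells will reveal antibody binding to cellular contaminants, and the wells without primary antibody will reveal any streptavidin binding to endogenous biotin or the block. Neither is likely to pass unnoticed as F signal.

The lots may well differ in active concentration or in biotin per antibody, but that is the difference I am trying to measure. Eight dilutions in triplicate should let me see whether the curves have similar slopes and plateaus, and so whether one dilution factor describes them. A shorter coat would not improve that comparison, and fixing the virions could alter the epitope I depend on.

I am confident that the coating suits this purpose, although I cannot predict how closely the lots will agree. I will coat at 5 µg/mL for 24 hours at 4 °C, as planned.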